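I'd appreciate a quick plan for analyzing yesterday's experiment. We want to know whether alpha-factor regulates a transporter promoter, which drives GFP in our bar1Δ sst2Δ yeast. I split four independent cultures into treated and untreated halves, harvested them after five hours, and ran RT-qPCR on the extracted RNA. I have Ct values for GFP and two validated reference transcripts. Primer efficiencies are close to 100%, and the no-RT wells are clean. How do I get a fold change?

Pheromone can lift reporter protein per cell three- to fourfold in sensitized yeast irrespective of promoter, which is why fluorescence readings need side scatter normalization and constitutive controls. You measured RNA against reference transcripts, so that extra protein never enters your numbers.

Use the standard calculation. Subtract the mean reference Ct from the GFP Ct to get ΔCt, then subtract untreated from treated within each culture to get ΔΔCt. Average these, calculate a confidence interval, and convert with 2^(−ΔΔCt). Report the result as the change in relative transcript abundance.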